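When does a blank signal mean that something is gone? Cells lacking one sulfate-adding enzyme can stop binding antithrombin, a common probe for 3-O-sulfate on their surface sugars. Yet most of that sulfate may still be there, in arrangements that antithrombin never recognised.

Hybrid fruit fly ovaries set a similar trap. The usual germ cell antibody detects only one parent species' marker protein, while early cells can display only the other's, and so get scored as lost. In each case the probe's reach is narrower than the category being counted.

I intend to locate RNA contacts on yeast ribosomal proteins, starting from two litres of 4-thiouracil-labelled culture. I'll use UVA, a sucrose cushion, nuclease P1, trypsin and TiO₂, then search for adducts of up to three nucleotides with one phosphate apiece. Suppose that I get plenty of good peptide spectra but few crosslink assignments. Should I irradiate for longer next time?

I too would be equating a category with the members that my detector knows, leaving the rest invisible. The adduct list is my antithrombin, and peptides with unlisted masses are the sugars it ignores. I could blame weak crosslinking for products already sitting in my files. Fortunately I need no new probe, only new settings.

Nothing in those readings tells me which mass to try. That comes from a finding in one laboratory's yeast work: P1 leaves 5′-monophosphates, but the top adduct can be one nucleotide with two phosphates. Its origin is unproven, and my longer adducts won't capture it.

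Before touching the lamp, I'll search again with C9H12N2O11P2 (+385.9916 Da) alongside +306.0253 Da, both cleavable. A phosphopeptide with the lighter adduct weighs exactly the same, so I'll treat a parallel sample with lambda phosphatase, which should spare true nucleotide diphosphates. For individual sites, I'll require several fragments showing that serine, threonine and tyrosine are unphosphorylated.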